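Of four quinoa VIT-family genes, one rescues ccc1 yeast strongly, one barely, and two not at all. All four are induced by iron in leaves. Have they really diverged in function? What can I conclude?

They may have diverged, but these results do not show it yet. You can conclude that one confers iron tolerance in yeast, consistent with vacuolar sequestration, and that a second probably does so weakly, if that repeats across transformants. The two negatives remain unresolved, because plant proteins are often poorly expressed or mistargeted in yeast. Induction in leaves suggests that all four respond to iron excess, but does not establish what they transport.

Check the clones against well-characterised relatives first. Quinoa is allotetraploid, so some may be homoeologues, and a faulty gene model or damaged copy could explain a negative. If your strain is BY4741, repeat all four in DY150 ccc1Δ, a W303 derivative. Some VIT-like (VTL) proteins rescue there but not in BY4741, and one strong rescue does not show that weaker activities are detectable. Then compare GFP fusions by western blot and microscopy, and retest untagged versions in one vector across roughly 1 to 7.5 mM iron, since milder doses can reveal weak rescue.

If rescue tracks the amount of protein reaching the vacuole, the ranking probably reflects how yeast handles them, and codon optimisation or another promoter may help. If similar amounts reach it and the differences persist, you have good evidence for different activity. Testing manganese tolerance in pmr1Δ and zinc tolerance in zrc1Δ cot1Δ would then address specificity.

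Claiming different roles in quinoa needs plant evidence, such as distinct localisation or knockdown phenotypes. For now, I would write that the four genes "differ in their ability to complement ccc1Δ yeast", and name the strain background.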